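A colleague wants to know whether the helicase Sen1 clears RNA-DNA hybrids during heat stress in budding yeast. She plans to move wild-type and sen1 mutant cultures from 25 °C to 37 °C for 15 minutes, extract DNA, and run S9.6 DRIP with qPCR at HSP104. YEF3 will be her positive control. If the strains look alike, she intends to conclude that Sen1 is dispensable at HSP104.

Change the HSP104 readout to R-ChIP, the crosslinked immunoprecipitation of tagged RNase H1. After this heat shock, DRIP shows no induced hybrids at HSP104 even while it detects them at YEF3. R-ChIP does show a rise, which probably represents hybrids. Two blank DRIP results would therefore be poor grounds for dismissing Sen1.

In each strain, prepare cells carrying FLAG-tagged yeast RNase H1, a tagged version deficient in hybrid binding, or empty vector. The binding mutant is essential, because the assay reports where the enzyme sits, and empty vector cannot expose nonspecific crosslinking of that enzyme.

1. Keep the tet-off constructs repressed with 5 µg/mL doxycycline, then remove the drug for 16 hours.
2. Grow at 25 °C to OD600 0.5–0.6 and reserve unshifted samples. Mix the remainder with an equal volume of 49 °C medium and hold at 37 °C for 15 minutes.
3. Fix 20 OD units for 10 minutes at culture temperature with 1% formaldehyde in 100 mM potassium phosphate, pH 7.5. Quench with 0.27 M glycine.
4. Lyse, sonicate and spin at 2,500 × g for five minutes. Keep 2% as input and bind the rest to 25 µL anti-FLAG agarose overnight at 4 °C.
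5. Wash, then elute at 65 °C for 10 minutes in 100 µL of 50 mM Tris pH 8, 10 mM EDTA and 1% SDS.
6. Digest with 16 µg proteinase K in 250 mM NaCl for an hour at 42 °C, followed by 30 minutes at 65 °C. Purify the DNA and determine percent input by qPCR.

Extra RNase H1 can weaken R-loop-linked phenotypes, so she should also score any sen1 phenotype without it. DRIP can stay for YEF3. At HSP104, she should judge Sen1 by comparing, between strains, the heat-induced rise that exceeds both construct controls.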